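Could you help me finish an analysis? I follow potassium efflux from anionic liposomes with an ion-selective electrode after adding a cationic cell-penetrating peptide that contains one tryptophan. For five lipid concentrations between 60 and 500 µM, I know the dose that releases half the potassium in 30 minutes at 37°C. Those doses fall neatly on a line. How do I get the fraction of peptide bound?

You will need a fluorimeter. Electrodes, like dyes, report leakage, so your line yields an apparent partition coefficient, possibly severalfold above the fluorescence value. Evidence for that gap is thin, so measure binding yourself.

Reproduce your incubations, excite at 280 nm and subtract liposome blanks. Resolve each emission spectrum into two log-normal bands, locking the free band's position and width to a buffer-only peptide standard. Free peptide equals the standard's concentration times the free-band amplitude ratio, sample over standard. The bound fraction is 1 − free/total. Cover your peptide and lipid ranges and interpolate, because affinity can change non-monotonically with either.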